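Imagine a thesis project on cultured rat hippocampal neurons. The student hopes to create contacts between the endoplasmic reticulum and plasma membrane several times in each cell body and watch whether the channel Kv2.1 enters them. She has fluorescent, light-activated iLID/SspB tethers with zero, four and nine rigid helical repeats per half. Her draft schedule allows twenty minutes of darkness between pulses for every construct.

**1. Why is a common switch insufficient to justify this schedule?**

In human U2OS cells, contacts made with the same switch form faster, grow larger and dissolve more slowly as the rigid spacer lengthens. More area also remains when recording ends. Nine repeats admit Kv2.1 extensively in those cells, while shorter spacers partly or largely exclude it. Whether neurons follow suit is an open question. If they do, her most useful construct will be the one most likely to carry old contacts into the next pulse.

**2. What should she measure and calculate first?**

She should record each neuron's membrane fluorescence before stimulation, then take the zero- and nine-repeat tethers through an identical on-off cycle. Recovery imaging must use wavelengths that leave iLID inactive and last at least five half-times of the slower tether.

She can obtain contact area fraction, A, from the plasma membrane channel by top-hat filtering, Otsu thresholding and morphological refinement. She then fits each recovery to

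A(t) = P + (A_peak − P)exp(−kt),

allowing the plateau P to vary. The half-time is ln2/k. With A₀ as baseline, the residual fraction is (P − A₀)/(A_peak − A₀). This ratio matters because a taller peak can leave a taller plateau even when proportional recovery is equal.

**3. How do those numbers determine her schedule?**

She compares both quantities across all neurons and again among neurons with similar starting fluorescence. The second comparison is essential, since higher expression alone enlarges contacts in HEK293T cells.

If neither comparison shows a difference, she uses one recovery protocol and picks the spacer by Kv2.1 access. If a difference vanishes on matching, she controls expression. If it remains, she calibrates a rest for each construct, confirms baseline before every pulse, and adopts the best-recovering tether that lets Kv2.1 in.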